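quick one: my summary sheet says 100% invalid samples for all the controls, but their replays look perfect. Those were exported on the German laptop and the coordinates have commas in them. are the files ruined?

Almost certainly not. The German laptop wrote decimal commas (512,3 instead of 512.3), so your summary is probably reading the coordinates as text and marking them invalid. The good replays show that the recordings are intact.

1. Copy the exports and open one in a text editor to see what separates the columns.
2. If it's tabs or semicolons, import with comma as the decimal mark. In pandas, use `pd.read_csv(path, sep=";", decimal=",")`, with `sep="\t"` for tabs. In Excel, set the import locale to German.
3. If commas also separate the columns and values aren't quoted, switch the laptop's regional format to English and export again.

Then rerun the summary and check a few coordinates and timestamps against a replay, since commas misread as thousands separators can silently inflate values.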